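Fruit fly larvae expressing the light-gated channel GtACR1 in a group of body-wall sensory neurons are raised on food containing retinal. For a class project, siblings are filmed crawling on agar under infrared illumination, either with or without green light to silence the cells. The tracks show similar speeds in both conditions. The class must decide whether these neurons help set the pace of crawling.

**1. Why might the speeds match even if the neurons matter?**

Every larva makes the channel. If its presence alone compromises the cells, green light has little function left to remove. Filming more larvae would only sharpen a comparison between two impaired groups.

**2. What should the class measure next?**

Above all, they should measure unlit carriers against unlit, background-matched noncarriers on the same diet. Conditions must allow a known slow strain to stand out. They should also expose noncarriers to green light, then calculate silencing as (lit − unlit carriers) − (lit − unlit noncarriers). Each difference needs a confidence interval reflecting plate and day.

This reasoning comes from nematodes, where unactivated miniSOG in touch neurons can slow crawling, a defect best sought in undisturbed hermaphrodites on food. Even there, reports conflict, so the class must check its own flies.

**3. How should they read the outcome?**

Slow unlit carriers leave the question open. Because insertion site or background could explain the slowness, another line or weaker expression is needed. If both carrier groups keep pace with noncarriers while the slow strain lags, the negative result is meaningful.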